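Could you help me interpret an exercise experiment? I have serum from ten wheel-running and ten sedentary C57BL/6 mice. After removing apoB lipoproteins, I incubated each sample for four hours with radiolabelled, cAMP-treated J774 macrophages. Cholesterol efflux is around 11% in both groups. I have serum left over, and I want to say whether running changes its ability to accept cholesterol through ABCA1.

Most people would first compare those totals as ABCA1 activity, a habit from human serum that can overstate its share severalfold in mice. Expect only about 1 of your 11 percentage points, plausibly 0-2, to involve ABCA1. Matching totals therefore cannot settle your question.

Rerun each serum in at least triplicate with and without cAMP, and subtract each condition's serum-free blank. Calculate treated minus untreated efflux for every mouse, then compare those differences between groups. The expected range rests on limited evidence, so let your paired measurements override it.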